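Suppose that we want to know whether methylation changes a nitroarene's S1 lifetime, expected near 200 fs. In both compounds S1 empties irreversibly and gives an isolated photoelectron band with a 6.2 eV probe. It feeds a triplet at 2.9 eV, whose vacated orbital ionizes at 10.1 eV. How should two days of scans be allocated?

One probe faces several forms here, and may not register them all, much as an antibody can miss a protein bearing a fatty acid, possibly because its binding site is covered. Ionization usually preserves the hole, so this triplet needs about 7.2 eV and could live for picoseconds unseen.

That would corrupt a timetable of the whole cascade. Our question, however, concerns only departure from S1. Its band is isolated and nothing returns to it, so its decay is the same whether or not the next state is visible.

Use the existing probe. Concentrate delays within the first picosecond, alternate the compounds on both days, and fit each S1 decay convolved with the instrument response. Compare the lifetimes against the scatter between scans.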